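Seeing no DNA-unwinding enzyme on a worm embryo's mitotic chromosomes, even with its normal removal blocked, you might conclude that it never assembled. Yet it can assemble, fail to activate and vanish before mitosis, possibly because the inactive form is unstable. What remains at inspection may be a poor record of what was once present.

Take that thought to the aquarium.

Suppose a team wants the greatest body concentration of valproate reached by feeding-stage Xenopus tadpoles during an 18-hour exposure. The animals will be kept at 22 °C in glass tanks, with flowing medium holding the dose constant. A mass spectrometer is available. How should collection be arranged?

The quantity sought could occur anywhere in a long window, during which an animal's handling of a chemical can change. The drug, like the enzyme, might be largely gone by the final inspection, though by a different route. The team would then underestimate exposure.

Week-old zebrafish give grounds for suspicion. Their valproate can reach a mere 2.5% of the bath after an hour, then fall by about two thirds while they remain immersed overnight. The mechanism is unsettled, laboratories' results conflict, and tadpoles need their own check. Collect pools at five minutes and 1, 3, 8 and 18 hours on three separate days. Make the assay sensitive to 0.1% of the bath, and report the highest observed concentration together with its time.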